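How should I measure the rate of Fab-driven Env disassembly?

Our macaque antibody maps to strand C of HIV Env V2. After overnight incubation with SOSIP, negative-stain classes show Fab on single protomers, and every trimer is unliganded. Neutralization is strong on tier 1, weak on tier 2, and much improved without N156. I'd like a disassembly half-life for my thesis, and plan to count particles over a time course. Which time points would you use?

First establish that there is disassembly to time. Your Fab may be collecting protomers that were already loose, because closed trimers hide its epitope. It could bind perfectly well to occluded-open trimers, where the protomers swing outward but remain together. The N156 glycan helps hold the apex shut, so your neutralization pattern points that way. Here is how to test it.

1. Reconstruct the Fab-protomer particles you already have and superimpose the map on closed and occluded-open models. Clashes with neighbors in only the closed model argue for a more open antigen.

2. Make your trimer with N156Q. This is the change that matters most, and it can turn absent complexes into obvious classes. Retain the other stabilization, and keep N160, whose loss can weaken such antibodies.

3. Check PGT145 binding before purifying with it. Some N156 mutants bind it badly and give more non-native particles, and it is unclear whether strain, substitution or stabilization decides this. If binding is poor and your Env binds 2G12, consider that column. Either way, run size exclusion and confirm intact trimers by EM before any Fab goes in.

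4. Start with 10 µg of trimer and 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix in 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain.

5. Compare the new map with both models. Your Fab-protomer map should fit with the same epitope and approach angle.

6. Image the matched parent with Fab to test the glycan's role, and the mutant alone to look for spontaneous opening. Bound structures cannot distinguish captured from induced opening.

This approach rests on little evidence, and strain may matter too, so if it fails, change Env background and repeat the purification checks. It is not expected to help canonical apex broadly neutralizing antibodies, which favor closed trimers. If you do see intact complexes, binding need not destroy the trimer, and a half-life may be the wrong thing to pursue.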